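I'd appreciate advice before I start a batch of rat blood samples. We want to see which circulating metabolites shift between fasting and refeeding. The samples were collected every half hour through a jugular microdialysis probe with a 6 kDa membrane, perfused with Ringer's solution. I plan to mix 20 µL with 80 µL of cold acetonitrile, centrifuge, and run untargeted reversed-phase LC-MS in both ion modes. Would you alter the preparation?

Your preparation can stay as it is. Adding acetonitrile directly is a concern with serum or plasma, where metabolites attached to carrier proteins are thought to be lost during precipitation, and bringing the sample to 1% formic acid beforehand helps. Your 6 kDa membrane, however, leaves albumin and similar carriers in the bloodstream. The dialysate holds molecules that were already unbound, so that acid step would have no purpose. Add the solvent, mix, chill and spin as planned. Include a perfusate blank and a pooled control, and randomize the injection order.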